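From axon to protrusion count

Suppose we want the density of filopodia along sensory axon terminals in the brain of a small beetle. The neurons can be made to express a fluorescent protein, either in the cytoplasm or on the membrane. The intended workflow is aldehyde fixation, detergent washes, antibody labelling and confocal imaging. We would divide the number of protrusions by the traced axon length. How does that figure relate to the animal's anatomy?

A filopodium is counted only if it is labelled brightly enough and remains visible through preparation. Ignoring any newly induced protrusions:

Measured density = true density × fraction detectable live × fraction still visible after processing.

For a thin tube, volume scales with radius squared and surface with radius. Narrow processes thus hold very little cytoplasmic label, which favours a membrane reporter for the first fraction.

The second fraction cannot be judged from the parent axon. In adult fruit fly s-LNv clock neurons, it can be well below one after fixation and detergent staining, even with a sound-looking arbor. Beetle terminals may behave similarly.

Start by viewing a few membrane-labelled brains unfixed in saline, immediately after dissection. Then score the same terminals blind while live, after fixation and after staining, beside time-matched saline controls. If counts hold throughout, keep the original workflow. If they fall only at staining, try fixation without detergent. If they rise in saline, suspect a dissection artefact and resolve that first. If fixation itself lowers them while controls stay steady, measure density in fresh brains.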